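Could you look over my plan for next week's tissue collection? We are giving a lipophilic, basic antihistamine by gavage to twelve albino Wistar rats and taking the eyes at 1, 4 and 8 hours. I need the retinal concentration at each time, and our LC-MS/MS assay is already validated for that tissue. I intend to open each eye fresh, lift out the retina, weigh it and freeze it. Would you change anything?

Go ahead with fresh dissection. The time to worry is when a drug binds melanin in a pigmented eye. The retinal pigment epithelium (RPE) and choroid can then become so rich in drug that specks left on the retina distort the result. At a hundredfold concentration difference, 1% contamination by mass doubles the reading, and it is worth fixing the eye in formalin for 90 minutes to separate the layers more cleanly.

A lipophilic base might well bind melanin, but your Wistars are albino, so that reservoir is absent. Fixation would add work and could lower your measured concentrations.

Enucleate promptly after euthanasia and keep the eyes cold. Cut around the limbus, remove the anterior tissues and lens, and clear away the vitreous. Free the retina at the optic nerve and ora serrata, lift it into a tared tube, then weigh and freeze it. Use clean instruments for each eye, and keep the handling time similar across your three collections. Run your validated assay and report drug per gram of retina as planned.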